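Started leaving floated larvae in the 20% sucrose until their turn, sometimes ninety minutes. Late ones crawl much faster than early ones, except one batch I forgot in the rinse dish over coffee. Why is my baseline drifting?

Most likely the wait in sucrose is making your larvae thirsty. A 20% solution is hypertonic, and ninety minutes is enough to speed up crawling. They also go without protein, but about 15 minutes on plain water brings speed back to roughly normal without feeding them, which fits your forgotten batch. It is only one batch, though. A soak also removes clinging sugar, and submerged larvae can slow from cold or lack of oxygen.

Float only what you need, get them out within two or three minutes, and give every batch the same two short rinses. Hold them on moist food or yeast paste, since starving in water also speeds them up, then rinse, blot and allow a minute on agar before recording.

To confirm the cause, compare about ten larvae per group with freshly collected ones, in mixed order:

- Give one group 90 minutes in sucrose and a quick, thorough wash. They should still be fast. Normal speed implicates sugar residue.
- Give another the same, plus 15 minutes on water-soaked paper. Recovery only here implicates dehydration, and any remaining difference may be nutritional.
- Give a third the same wash, then 15 more minutes on sucrose-soaked paper. If they stay fast, time and handling don't explain the recovery.

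If the fresh larvae also speed up through the session, check whether the lamp is warming the agar. In your existing data, plot speed against run order, and repeat any comparison in which one group always went last.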